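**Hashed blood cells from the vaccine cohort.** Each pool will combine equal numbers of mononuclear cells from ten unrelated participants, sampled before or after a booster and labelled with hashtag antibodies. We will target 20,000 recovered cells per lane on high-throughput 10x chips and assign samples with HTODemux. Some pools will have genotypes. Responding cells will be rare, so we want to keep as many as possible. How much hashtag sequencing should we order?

Most people would order plenty and top up whenever the calls look poor. Yet with CellPlex on lung tumour cells, going beyond the optimal depth makes HTODemux and GMM-Demux discard increasing numbers of singlets as doublets. Find out whether our antibody-hashed pools share that behaviour before topping up.

1. **Begin with a few hundred tag counts per cell.** Most callers work well from around 100, although our staining and pool size could shift that requirement.

2. **Subsample to 1%, 10%, 50% and 100% of tag reads.** Keep the cell barcodes identical, so that depth is the only variable.

3. **Run HTODemux beside demux_tags or deMULTIplex2 at each depth.** Both alternatives hold their accuracy well across depths. The key warning is an HTODemux doublet fraction that keeps rising while the other settles. If depth is lifting background into a second positive tag, the disputed cells should show one strong tag and one weak one, but act on the curves either way.

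4. **Compare with genotypes wherever available.** They are independent of the hashtags. Otherwise use D × (1 − Σp²), with p each sample's share and D about 0.4% per 1,000 recovered cells on these chips. Our design gives 8% × 0.9 = 7.2%. Genuine rates can run to over double that, so an excess alone does not establish overcalling.

5. **Audit the replacement for missed doublets and unassigned cells.** Fewer doublet calls need not mean better calls, and deMULTIplex2 detects real ones no better than its rivals.

6. **Do not swap in hashedDrops or hashSolo as equivalents.** Default hashedDrops can leave almost every singlet unassigned in noisy data. Setting confident.min=0.5 restores singlets but, as with hashSolo, can admit over half the true doublets.

7. **Decide on the caller, then the reads.** Where an overcalling HTODemux must stay, try thinning counts or tightening its threshold and repeat the checks. Otherwise move the cohort to the caller that passed, and top up only pools whose assignments still improve between half and full depth.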